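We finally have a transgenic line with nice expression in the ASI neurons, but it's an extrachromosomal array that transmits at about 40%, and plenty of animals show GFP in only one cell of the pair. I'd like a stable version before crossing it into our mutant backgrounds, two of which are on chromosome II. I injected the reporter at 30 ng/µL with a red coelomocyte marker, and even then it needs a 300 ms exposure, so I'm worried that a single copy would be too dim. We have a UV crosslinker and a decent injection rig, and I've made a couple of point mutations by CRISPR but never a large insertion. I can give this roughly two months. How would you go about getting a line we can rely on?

I'd integrate the array with UV, which should preserve brightness and fits two months, though tightly. A single copy could well be too dim.

Irradiate about 100 transgenic L4s on unseeded plates, lids off, at 254 nm and roughly 300 J/m² (30 mJ/cm²). Recover on food, single 200 marker-positive F1s, then single four to eight F2s from each plate showing about 75% transmission or better. Keep lines giving 100% positive progeny.

Aim for two or three independent integrants, freeze them, and check for GFP in both ASIs. Outcross at least four times, testing linkage along the way and favoring insertions off chromosome II.

If your first screen is empty, repeat it while injecting a single-copy version with tandem mNeonGreen, targeted off II, as a fallback.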